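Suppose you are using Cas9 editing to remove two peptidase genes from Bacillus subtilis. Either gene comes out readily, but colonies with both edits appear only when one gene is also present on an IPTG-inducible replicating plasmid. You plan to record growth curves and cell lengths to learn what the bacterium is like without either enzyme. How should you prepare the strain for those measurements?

The usual approach is to call the pair synthetically lethal and withdraw IPTG. Its flaw is that needing a plasmid during construction does not show that the finished strain needs it. Depletion also leaves leaky expression, leftover protein and antibiotic in an experiment that might have used a true null.

Vibrio cholerae O395 Δhnox ΔnosP is recovered from sucrose counterselection only with hnox on a plasmid, yet grows almost like wild type once that plasmid is gone. This isn't established for Bacillus or for Cas9 editing, so use curing as your first move and let the colony screen decide.

1. Passage the double mutant for a few days without antibiotic or IPTG. Do the same with a parent carrying the same plasmid, to show how readily the vector is lost.
2. Plate for single colonies without selection. Replica plate about 100 of each strain with and without the antibiotic, keep the sensitive clones, and confirm plasmid loss by PCR.
3. Sequence the mutant's genome before and after curing, and report the full genotype. Compare both with the parent, because a change acquired during construction will be in both. The Vibrio mutant carries such a change, a small unintended deletion in nadC.
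4. If you find an extra mutation, restore that gene in the cured strain, confirm its expression and measure growth. This tests whether survival depends on the mutation. In the Vibrio strain it does not, as restoring nadC leaves growth unchanged.
5. Delete the extra gene alone in the parent, and check whether that alters growth or cell length.
6. Measure the cured strain beside wild type and both single mutants, with no antibiotic or IPTG in any culture.

If only the parent loses the plasmid, or cured clones are very sick or depend on suppressors, use depletion and measure the residual protein. Otherwise, take your growth curves and cell lengths from the verified null.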